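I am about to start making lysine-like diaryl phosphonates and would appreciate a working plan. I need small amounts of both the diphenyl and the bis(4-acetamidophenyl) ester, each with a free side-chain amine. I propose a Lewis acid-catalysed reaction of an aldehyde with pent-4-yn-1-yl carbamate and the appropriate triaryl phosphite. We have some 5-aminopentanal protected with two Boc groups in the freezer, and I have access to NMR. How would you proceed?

Build your plan around 5-azidopentanal. It gives about 60–70% in the condensation for both of your esters, while the doubly Boc-protected aldehyde gives no more than about 5%.

Nobody has established why the Boc compound does so badly, so your freezer stock merits a quick test. Stir a few milligrams with the Lewis acid and solvent you intend to use, wash out the catalyst, and compare NMR spectra from before and after. If it loses Boc or its aldehyde signal, set it aside. If it survives, condense it and the azido aldehyde on a small scale under identical conditions, and keep whichever does better. If you cannot fit in the test, go directly to the azide.

Because small organic azides can explode, every batch should be small and shielded, and none should be distilled.

1. Heat 5-bromopentan-1-ol and sodium azide in water for 18 hours at 80 °C. Extract the product into ether. Wash out the inorganic azide before allowing any contact with dichloromethane, acid or copper.
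2. Add Dess-Martin periodinane to the alcohol in dichloromethane at 0 °C, and stir for 4 hours while it warms to room temperature.
3. Combine the resulting aldehyde with the carbamate and phosphite for 16 hours at room temperature. The diphenyl ester calls for catalytic copper(II) triflate in dichloromethane. The bis(4-acetamidophenyl) ester calls for boron trifluoride etherate in acetonitrile.
4. Stir a sample of each purified product with polymer-supported triphenylphosphine in THF for 72 hours at room temperature. Provide water so that the iminophosphorane hydrolyses to the amine, and remove the resin by filtration.

Examine each sample by NMR and mass spectrometry for the alkyne and both aryl esters. When you have confirmed that they are intact, reduce the rest of each batch in the same way.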